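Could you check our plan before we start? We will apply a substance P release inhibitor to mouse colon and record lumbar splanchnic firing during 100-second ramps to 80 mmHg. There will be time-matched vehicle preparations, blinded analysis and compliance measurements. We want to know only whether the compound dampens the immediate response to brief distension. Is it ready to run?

A release inhibitor paired with a short stimulus does catch my eye, since an agent can seem inert when the signal it acts on is missing. An extract that amplifies a skin hormone, for instance, can do nothing to pigment cells cultured without that hormone. Likewise, brief colonic ramps carry no detectable substance P component, probably because they release too little.

But that misleads only someone judging whether release is inhibited. Your compound may well block release unseen, and your answer would be the same, because the brief response is itself your question. Run the plan as written. Compare the pressure-response curves with vehicle, and report the result as the compound's effect on brief distension.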